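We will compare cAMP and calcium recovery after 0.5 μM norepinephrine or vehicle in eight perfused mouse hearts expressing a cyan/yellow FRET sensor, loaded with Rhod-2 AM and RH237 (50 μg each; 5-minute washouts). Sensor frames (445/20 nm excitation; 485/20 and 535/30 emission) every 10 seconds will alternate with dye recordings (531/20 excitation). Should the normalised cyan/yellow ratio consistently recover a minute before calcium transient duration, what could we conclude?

The obvious reading is that the cAMP signal subsides before its effect on calcium handling does. A minute spans six sensor frames, so the lag is well resolved, and alternating the recordings introduces an offset of only seconds. Each heart supplies both time courses, which we will compare using the same recovery criterion, such as time to half recovery.

This could be undone if the dyes added or absorbed light in the sensor channels. To create a false lead, that contribution would have to be appreciable and change over the course of the norepinephrine response.

Added light should be slight. Rhod-2 is poorly excited at 445 nm and emits near 580 nm, mostly beyond the yellow band, which ends at 550 nm. RH237 is excited by blue light, but emits in the red and far red, well clear of both channels. The 531 nm illumination is used separately from the sensor frames.

Absorption is more plausible, since both dyes absorb in the yellow band and RH237 also absorbs in the cyan. However, steady absorption multiplies each channel by a constant, which cancels when the ratio is normalised to baseline. Rhod-2 responds to calcium mainly by changing its fluorescence yield, with little change in absorption, and the voltage-dependent spectral shift of RH237 is small and follows each beat. Slow dye loss or bleaching would appear as drift in the vehicle recordings too. None of these is likely to shift recovery by a minute.

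The obvious reading therefore holds. We would conclude that the cAMP reported by the sensor recovers about a minute before calcium transient duration. This would fit downstream effects, such as phospholamban phosphorylation, outlasting the rise in cAMP, although the timing alone would not identify the step responsible.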